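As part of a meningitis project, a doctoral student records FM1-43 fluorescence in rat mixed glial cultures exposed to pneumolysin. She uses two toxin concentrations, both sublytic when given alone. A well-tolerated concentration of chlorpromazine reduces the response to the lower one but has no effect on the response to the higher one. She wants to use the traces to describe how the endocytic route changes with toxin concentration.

Each field averages two populations. If a fraction p of cells is permeabilized, then

F = (1 − p)I + pB,

where I and B are the brightness of intact and breached cells. Breached cells may be brighter because dye reaches their internal membranes. Chlorpromazine could therefore lower I, raise p and leave F unchanged, imitating a switch of route. This explanation is unproven, and evidence for the added injury is limited, but p is measurable.

Since F tracks I only when p is small, determine p as propidium iodide-positive cells over total cells during recording. Include vehicle, each single treatment and especially the combination, whose safety does not follow from the others. Cover both concentrations and weaker ones.

Retain concentrations that stimulate uptake with p below about 0.05 and not raised by the drug. There, compute R(t) = [F(t)/F(0)] with toxin ÷ [F(t)/F(0)] without toxin, keeping drug treatment matched. Compare integrated curves within experiments, and corroborate with unrelated, damage-checked inhibitors.

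If the block disappears only where p climbs, she has no evidence for a second route.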